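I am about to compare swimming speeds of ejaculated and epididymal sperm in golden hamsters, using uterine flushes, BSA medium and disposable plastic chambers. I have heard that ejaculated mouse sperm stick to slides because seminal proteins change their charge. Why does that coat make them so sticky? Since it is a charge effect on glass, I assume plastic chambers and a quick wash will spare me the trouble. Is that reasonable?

The sticking is real, but the charge story is a hypothesis. Around three quarters of fresh ejaculated mouse sperm from the uterus attach to glass by the head, steadily or intermittently, with BSA present. Few epididymal sperm do. Accessory gland secretions might coat the cells and shift their charge, but uterine fluid that comes along in the flush is also a candidate. So I would not use that mechanism to predict that washing or plastic will protect you. Nor would I assume that hamsters match mice, as the observation comes from a particular mouse strain and medium.

It matters because an anchored sperm hardly advances. With half the cells anchored and counted, you would get about half the true free-swimming straight-line velocity. If the software drops them, you describe only those left loose. Either could produce an apparent difference between your two sources.

Here is what I would do.

1. Coat glass slides and coverslips with 0.5% (w/v) agarose in purified water and leave them to dry overnight. That makes mouse sperm from both sources trackable at about 20 µm depth, and is a sensible starting point for yours.

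2. Prepare a fresh ejaculated hamster sample exactly as you intend to, including any wash. Epididymal cells could pass on a surface that traps ejaculated ones. Don't count on waiting, either, as strong attachment remains common in mice after two hours of capacitating incubation.

3. Split the sample between your plastic chamber and coated glass, with identical medium and depth.

4. Examine about 200 motile sperm in each, counting those whose heads are fixed while their tails beat. This tells you what the coating actually buys you. Make sure the tails work just as hard on agarose.

If few cells stick to the plastic, keep it. If only the agarose passes, switch, and if both fail, test another surface before collecting data. Then run both sources on the passing surface at one depth, and report attached fractions beside the speeds.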